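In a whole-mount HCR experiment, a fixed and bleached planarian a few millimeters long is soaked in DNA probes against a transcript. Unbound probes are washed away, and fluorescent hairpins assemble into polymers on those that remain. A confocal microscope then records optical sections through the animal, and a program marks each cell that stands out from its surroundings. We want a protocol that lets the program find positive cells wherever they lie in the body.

A cell is found only when its signal exceeds background by some margin. Let B be the signal of a surface cell and f(z) the fraction of that signal obtained at depth z. Detection then requires B × f(z) to exceed a threshold at the greatest depth of interest.

Reagents enter from outside, and light must also cross the tissue, so f falls with depth. The familiar remedy, proteinase K, raises f but leaves B nearly unchanged. A weakly labeled animal becomes more evenly weak. SDS raises neither term. DEEP-Clear S1 markedly raises both, even when no pigment remains for it to remove, and supplementing it with protease gains nothing. That fixes the first steps.

1. Fix in paraformaldehyde, reduce, store in methanol, rehydrate, and bleach with formamide/peroxide.
2. Treat with S1 at 37°C for 30 minutes and wash in SSCT, which is 5× SSC plus 0.1% Triton X-100.
3. Prehybridize for 30 minutes, then apply 10 nM probes for two hours, all at 37°C. Leaving them overnight does not noticeably increase B.

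Only probes that survive washing can start polymers, so B also depends on the washes. Dropping their temperature from 37°C to room temperature approximately triples it.

4. Give four half-hour washes in HCR wash buffer near 23°C.
5. Rinse in SSCT, equilibrate in amplification buffer, and incubate overnight at room temperature in 60 nM of each hairpin.
6. Wash for more than an hour in SSCT. Apply 4% paraformaldehyde and then 0.125 M glycine for ten minutes apiece, and wash.
7. Mount in ProLong Glass for stability, or Fluoromount-G for slightly more light. Scale S4 eliminates the fluorescence and so cancels every earlier gain.

Gentler washing could also retain mismatched probes, so include a biological negative and a no-probe sample. The treatment ranking comes from a single laboratory and does not guarantee correct counts. Estimate f yourself by plotting cell intensity against depth at constant settings, and compare automatic and manual counts in the deepest sections.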